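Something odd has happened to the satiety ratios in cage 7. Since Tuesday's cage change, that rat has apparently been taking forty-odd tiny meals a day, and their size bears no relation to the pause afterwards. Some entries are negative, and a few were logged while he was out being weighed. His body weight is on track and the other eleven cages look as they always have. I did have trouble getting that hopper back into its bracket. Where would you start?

Start with the hopper mounting. My best bet is that it's touching the bracket or cage, so the load cell is registering friction and vibration as meals. Negative entries and meals in an empty cage can't be the rat, and false meals would scramble the ratios.

With him out, watch the live weight while you tap the rack, then add and remove a 10 g weight several times. It should return to baseline within about 0.1 g, or as closely as a good cage does. Then work through these in order.

1. If the reading sticks or shifts, reseat the hopper so it hangs freely, clearing any crumbs or bedding underneath.
2. If it jumps when you wiggle the cable, reseat the connector and check for pinching.
3. If it still drifts, swap the sensor with a neighbour's. A fault that follows the sensor suggests the cell was strained during refitting and needs replacing.

Afterwards, recalibrate and record for an hour with the cage empty, which should give no meals. Until it passes, use a spare station or weigh his food by hand.

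Exclude cage 7's meal data from Tuesday's change until the repair, since raising the minimum meal size won't reliably separate real meals from false ones. A quick test weight check after each cage change should catch any repeat.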